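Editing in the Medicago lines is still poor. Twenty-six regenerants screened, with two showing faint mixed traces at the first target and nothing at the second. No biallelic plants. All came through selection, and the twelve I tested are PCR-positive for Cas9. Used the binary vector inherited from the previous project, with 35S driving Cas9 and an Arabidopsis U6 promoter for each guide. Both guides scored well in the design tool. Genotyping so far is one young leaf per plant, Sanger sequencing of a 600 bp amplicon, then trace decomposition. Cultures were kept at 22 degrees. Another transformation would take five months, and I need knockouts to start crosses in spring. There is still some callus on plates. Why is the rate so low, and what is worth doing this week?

My best bet is weak expression from the vector. In Medicago, 35S Cas9 with Arabidopsis U6 often edits poorly, so I would start rebuilding now while trying to salvage these lines.

1. Low Cas9 or guide expression is likeliest, since PCR only shows presence. Run RT-qPCR on six plants, with no-RT controls, and sequence the whole plasmid. Rebuild with Arabidopsis UBQ10 driving an intron-containing Cas9, MtU6 promoters and three or four guides.
2. The guides may be poor despite their scores, especially the second. Check both targets and PAMs against your wild-type reads. Compare old and new constructs in hairy roots, which takes about a month, while starting the stable transformation.
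3. Culture at 22 degrees probably contributes. Give half the callus and cuttings of both candidate plants three cycles of 24 hours at 37 degrees, with recovery days between. Try a few pieces first, then genotype new growth.

Also send amplicons from several shoots of those two plants for deep sequencing, with a wild-type control, because faint traces can be noise. If the edits are real, collect seed or regenerate from the best shoots.

You can start spring crosses with a heterozygote and recover knockouts later. If this is M. truncatula, search the Tnt1 insertion collection this week as a fallback.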